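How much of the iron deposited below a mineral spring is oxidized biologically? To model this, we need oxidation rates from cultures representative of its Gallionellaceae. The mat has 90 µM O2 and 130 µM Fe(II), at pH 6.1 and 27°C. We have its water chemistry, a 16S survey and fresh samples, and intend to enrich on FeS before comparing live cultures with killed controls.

The model inherits its rates from whichever organisms the enrichment favours, so begin with that selection. Oxidizing iron produces dense particles, which carry cells to the bottom of liquid cultures. On flat FeS, those cells lose nearly all their oxygen. Suspending them in gel instead selects at oxygen and iron levels far below this spring's. Either route could yield unrepresentative rates.

It follows that the settling surface must reproduce the mat. Lay down plain agarose, harden an FeS plug to one side with the tube tilted 45°, and preserve an FeS-free shelf. Add liquid medium with the spring's major ions, pH and alkalinity. Start with air in the headspace to offset oxygen loss with depth. In cell-free tubes, vary plug size or liquid depth until the shelf approaches 90 µM O2 and 130 µM Fe(II).

Grow diluted mat for 14 days in darkness at 27°C, then purify shelf material by repeated dilution. Evidence that such isolates represent their source is limited. Compare them with your survey before measuring rates, and report any abundant lineages the model leaves out.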